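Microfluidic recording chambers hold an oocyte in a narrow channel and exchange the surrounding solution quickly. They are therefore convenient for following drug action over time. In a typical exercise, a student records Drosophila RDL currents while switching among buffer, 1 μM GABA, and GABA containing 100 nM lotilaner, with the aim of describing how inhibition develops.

The first response will probably grow. Expect a peak about 30% above control, sagging toward control, and subsequent peaks about 30% below it. Slow binding alone cannot explain this sequence, because an allosteric antagonist's initial effect can differ in direction from its eventual effect.

To resolve the sequence, confirm that GABA is around EC10 or lower and mount a cell that has never encountered drug. Deliver five 30-second GABA pulses, one per minute, followed by two to five containing drug as well. Prevent leakage from the drug inlet, since preexposure can erase the increase. Scale every peak and end current to its equivalent in the final control pulse, without averaging across pulses.

For comparison, fipronil should depress the very first response, while pure inactive enantiomer should change it by no more than about 10%. Determine potency in different cells, using roughly 75-second preincubations and half-maximal GABA.

Support for this behavior is confined to these concentrations and this drug and receptor. Test other combinations the same way before assuming it.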